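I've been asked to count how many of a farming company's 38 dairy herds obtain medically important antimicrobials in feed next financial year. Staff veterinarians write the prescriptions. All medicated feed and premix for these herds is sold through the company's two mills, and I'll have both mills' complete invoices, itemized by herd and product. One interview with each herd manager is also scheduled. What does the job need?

The main thing is to go through both mills' invoices and flag every line containing a medically important antimicrobial, whether it is a finished feed or a bag of premix.

Do I need veterinary sales records too? I would if these herds could buy premix directly from a veterinarian. Such purchases bypass mills, and interviews can miss the same herds, so agreement between my sources wouldn't establish completeness. Here, though, every sale goes through two mills whose full records I'll hold. There is no outside purchase for clinic records to uncover, and an unfilled prescription wouldn't add a buyer.

So I'll map product names to active ingredients, set the ionophores aside, restrict the dates to the financial year and count each herd with a qualifying purchase once. The interviews can supply background on why products were ordered. I'll write "obtained" in the report, since an invoice doesn't show what the animals ate.

I'll take the count from the invoices and report it out of 38.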